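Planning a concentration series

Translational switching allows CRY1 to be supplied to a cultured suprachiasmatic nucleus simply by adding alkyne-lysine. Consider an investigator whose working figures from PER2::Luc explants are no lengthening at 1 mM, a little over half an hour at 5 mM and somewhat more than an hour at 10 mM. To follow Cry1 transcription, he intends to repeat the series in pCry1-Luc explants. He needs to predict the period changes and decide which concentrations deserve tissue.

Reusing the old figures treats the reporter as a passive observer. Yet PER2::Luc alters a clock protein with which CRY1 forms a complex. The transcriptional reporter leaves that protein intact, and its line appears to be the more responsive.

As a first approximation, increase each figure by 0.7–1 h. The investigator should anticipate nearly an hour at 1 mM, about an hour and a half at 5 mM and around two hours at 10 mM. The upper responses roughly double, and the concentration he might have discarded becomes informative.

All three therefore deserve tissue, with replication set by the weakest. For two primary tests against vehicle at 80% power, use 19 × (SD/effect)² + 1 explants per group. A conservative 0.6 h effect with an SD of 0.7 h calls for 27. Prepare a quarter more at 10 mM, where rhythms can fade too far to fit.

These values are tentative and apply only to CRY1 induction in SCN. Check them by first transducing a few explants of each line from the same viral stock.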